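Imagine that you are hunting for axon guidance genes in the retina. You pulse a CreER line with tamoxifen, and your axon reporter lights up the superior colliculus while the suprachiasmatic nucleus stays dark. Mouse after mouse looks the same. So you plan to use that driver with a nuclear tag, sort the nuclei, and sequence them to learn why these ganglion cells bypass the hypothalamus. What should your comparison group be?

Before choosing one, ask whether they really bypass it. A reporter can stay dark in a cell type that the driver captures, and it will do so in every mouse. Your nuclear tag could then collect the very cells you thought you had excluded.

So induce when the hypothalamus-projecting cells are known to recombine, and see whether your reporter displays their axons. Then repeat the original pulse, at the same dose and age, with a reporter at another locus. If retinal axons now appear there, your population is mixed, and the sequencing comparison needs redesigning.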